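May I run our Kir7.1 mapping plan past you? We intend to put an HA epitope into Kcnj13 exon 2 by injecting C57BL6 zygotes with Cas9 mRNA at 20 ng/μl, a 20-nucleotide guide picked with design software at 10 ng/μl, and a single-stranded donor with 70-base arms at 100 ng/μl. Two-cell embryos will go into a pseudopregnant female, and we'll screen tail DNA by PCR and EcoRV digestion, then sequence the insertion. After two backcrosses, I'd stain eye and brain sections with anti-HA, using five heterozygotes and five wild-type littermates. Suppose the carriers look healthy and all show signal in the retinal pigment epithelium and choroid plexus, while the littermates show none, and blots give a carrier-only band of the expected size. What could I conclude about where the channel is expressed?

Let's walk through what each ingredient could do besides its job. Cas9 and the guide can cut related sequences, and two backcrosses won't remove every resulting mutation. But a stray indel cannot create an HA epitope. To mislead us, it would have to track with the tag in all five carriers and redirect Kcnj13 expression. Unlinked mutations segregate among carriers and littermates alike, and a linked one with that effect is very unlikely.

The donor could also integrate elsewhere, or repair imperfectly. A stray copy would need to land in frame in an expressed gene, be inherited with our allele and yield a protein of Kir7.1's size. Sequencing the intended insertion and seeing the expected carrier-only band make that remote. The correctly placed tag might alter trafficking or conduction, and healthy heterozygotes don't exclude this because they retain a normal allele. Still, the native promoter determines which cells make it, so that limits claims about function far more than our tissue map. Embryo culture and transfer were generations ago, and breeding has removed founder mosaicism.

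At the microscope, we have fixative that can add fluorescence or mask epitopes, a secondary that may see mouse IgG in the vascular choroid plexus, and pigment epithelium containing both fluorescent lipofuscin and light-absorbing melanin. These could plausibly imitate or dim a signal in exactly our two tissues. However, the wild-type littermates share all of them, along with the blocking and mounting reagents, and they are blank. Masking and melanin could only have made our positive signal weaker.

We can conclude that Kir7.1 is expressed from its endogenous locus in the retinal pigment epithelium and choroid plexus, and the plan is sound for that purpose. Unstained regions should be described as below detection, and we would need further validation before claiming that the tagged channel traffics and conducts exactly like the native one.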